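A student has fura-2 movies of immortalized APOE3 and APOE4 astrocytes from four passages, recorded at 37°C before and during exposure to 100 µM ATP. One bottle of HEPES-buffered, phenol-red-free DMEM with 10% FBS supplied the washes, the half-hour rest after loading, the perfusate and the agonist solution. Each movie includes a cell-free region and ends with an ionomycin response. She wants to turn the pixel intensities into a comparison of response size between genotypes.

Begin with what produces the signal. At each excitation wavelength, the measured intensity I is dye fluorescence plus background B from the camera and medium. The cell-free region estimates B, giving F340 = I340 − B340 and F380 = I380 − B380.

Both corrected signals scale with the amount of dye in the light path. Calcium binding raises the first and lowers the second, so R = F340/F380 cancels dye amount while retaining the dependence on calcium. Average R before stimulation to obtain R0. The response is then ΔR = Rpeak − R0. Because R levels off as the dye saturates, confirm that ATP peaks lie comfortably below the ionomycin response.

Now consider what sets ΔR biologically. Write the observed genotype difference as D = G − W, where G is the APOE4 minus APOE3 difference in serum and W is the increase in APOE3 peaks caused by serum withdrawal. The corresponding APOE4 change is small enough to omit. When cells spend even 2-5 minutes in plain saline or lipoprotein-deficient medium, W can approach G and drive D toward zero, although the evidence for this is confined to one pair of lines.

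Here, every solution from the washes onward contained 10% FBS. Any effect of serum-free loading reverses in about five minutes, well within the half-hour rest. Thus W is zero, D equals G, and the ordinary comparison needs no correction or further recordings.

Average ΔR over cells within each coverslip, then over coverslips for each genotype and passage, because cells sharing a culture are not independent. Take the APOE4 minus APOE3 difference for each passage. With four differences of mean d and standard deviation s, the 95% confidence interval is d ± 3.18 × s/√4. Report R0 as well, along with the fraction remaining 20 seconds after the peak, (R20 − R0)/ΔR. She can read the interval at face value as the difference between these lines in serum-containing medium.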